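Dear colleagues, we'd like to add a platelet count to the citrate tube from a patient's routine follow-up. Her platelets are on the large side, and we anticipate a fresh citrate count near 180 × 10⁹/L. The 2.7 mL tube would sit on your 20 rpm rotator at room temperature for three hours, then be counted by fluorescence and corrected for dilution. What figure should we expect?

Large platelets usually raise fears of undercounting by impedance, but you've chosen fluorescence, which doesn't depend on size alone.

We are more concerned about the hours in which an active sample is left to itself. Processes that haven't been stopped carry on, and less of the original material reaches the instrument. People extracting RNA from worms see this when a slow, warm digestion leaves it fragmented, probably because the worms' enzymes have time to attack it.

In your tube, it is separate platelets that are lost, as they collect into clumps. Neither fluorescence nor dilution correction brings them back, so you could end up investigating a thrombocytopenia that she doesn't have.

Expect roughly 125, though individuals vary considerably. The familiar 10–20% allowance for citrate is too small here, because even gentle rotation about doubles the three-hour loss, to around 30%. A mildly low result would probably reflect a normal count. Please send EDTA instead, which is hardly affected by rotation, unless she clumps in it. In that case, bring us the citrate tube for immediate counting, or send magnesium sulfate marked "keep upright, do not rotate", since on the mixer it loses about as much as citrate.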